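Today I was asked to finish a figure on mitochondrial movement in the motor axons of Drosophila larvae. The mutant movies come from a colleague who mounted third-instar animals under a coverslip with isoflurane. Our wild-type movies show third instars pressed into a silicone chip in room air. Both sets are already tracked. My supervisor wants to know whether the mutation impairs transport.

Only the mutants were anesthetized. Genotype, drug, and mounting all change together, so no test on these tracks can tell me which caused a difference.

I cannot even assume that anesthesia reduces movement. In C. elegans touch neurons, 3 mM levamisole roughly doubles the share of mitochondria in motion, yet slows anterograde travel. That evidence is narrow, and it gives me neither the size nor the sign of any isoflurane effect in flies. I will have to measure those.

First, I will assign wild-type larvae of one stage to chip only, isoflurane only, or chip plus isoflurane, with equal compression in the chip groups. Should the last group track the isoflurane-only animals, I will blame the anesthetic. Should it track the chip-only animals, the mount becomes my suspect.

Second, I will settle on one nerve segment, recording length, and displacement cutoff. I can try 0.6 μm over five frames at three frames per second, provided muscle twitches do not push stationary mitochondria past it. Dim moving mitochondria must be equally detectable in each mount.

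Third, I will keep the outcomes apart, since a combined transport score could hide opposing changes. Each larva gets a moving fraction (movers over total), a speed in each direction, and a flux in each direction, calculated as 100 × movers / (hours × micrometers).

Fourth, I will use analysis of variance on the per-larva values, followed by Tukey comparisons. Fifteen larvae per condition is a starting guess, and I will size the flux comparison from pilot scatter.

Finally, and most importantly, the figure needs both genotypes immobilized identically, preferably in the chip without anesthetic. If isoflurane proves necessary, both get the same concentration for the same time, and those movies stay separate from untreated ones. I will request the mutant stock today.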